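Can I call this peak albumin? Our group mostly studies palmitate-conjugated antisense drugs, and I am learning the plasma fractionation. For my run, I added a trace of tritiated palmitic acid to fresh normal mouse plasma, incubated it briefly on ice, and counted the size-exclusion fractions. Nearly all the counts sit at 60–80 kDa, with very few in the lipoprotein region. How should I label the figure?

Best answer: Label it albumin-bound palmitate. That assignment would be unsafe for your group's conjugates if they have phosphorothioate backbones, which bind tightly to other albumin-sized proteins, such as histidine-rich glycoprotein. Those compounds can stay in this window even without albumin, so their carriers need ranking by concentration divided by Kd.

Your tracer, however, is plain palmitic acid, with no oligonucleotide attached to recruit those proteins. Albumin is the established main carrier of unesterified fatty acids in normal plasma. Use the usual assignment and report the peak as a fraction of recovered counts.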